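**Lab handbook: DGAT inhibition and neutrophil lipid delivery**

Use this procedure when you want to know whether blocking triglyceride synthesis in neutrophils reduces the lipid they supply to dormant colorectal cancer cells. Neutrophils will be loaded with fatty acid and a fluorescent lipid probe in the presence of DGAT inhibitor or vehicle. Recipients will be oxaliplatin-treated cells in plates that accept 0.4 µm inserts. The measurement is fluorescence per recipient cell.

1. **Wash donors and keep the last wash.** It reveals probe carryover, though not later leakage.
2. **Alongside inserts, apply unfiltered conditioned medium from each group, matching donor numbers, volumes and times.** This is the essential step. Label can arrive in medium while remaining undetectable across the insert, leaving no vehicle signal for an inhibitor to reduce. Support for this is qualitative and goes no further than this cell pairing.
3. **Apply the last wash and probe-only medium to separate recipients, and measure donor viability.** Loose dye or neutrophil debris could make the medium falsely positive. Correct any carryover before continuing.
4. **If the formats disagree, split one batch of medium.** Filter half at 0.4 µm through the insert's membrane material, and do the same with probe-only medium. The cause has not been identified, and this narrows it. Loss from probe-only medium suggests adsorption or aggregates. No loss points toward dose or timing. Loss from donor medium alone means retained material, possibly vesicles, droplets, debris or adsorbed lipid.
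5. **Confirm with isotope-labeled fatty acid, which does not depend on the dye.** Score inhibition only in a format where vehicle donors give confirmed transfer.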